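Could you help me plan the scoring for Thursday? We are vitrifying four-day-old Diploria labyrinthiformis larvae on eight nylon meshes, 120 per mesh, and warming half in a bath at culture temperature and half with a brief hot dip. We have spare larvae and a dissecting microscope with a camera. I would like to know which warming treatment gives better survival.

Plan to measure size as well as number. Larvae can apparently fracture into convincing miniature swimmers, so the treatment that breaks more of them could win on counts alone.

1. Confirm each mesh's load before cooling. Reserve untreated siblings, plus some given only cryoprotectant to reveal chemical shrinkage.
2. Film 24 hours after warming, and tally only bodies that have a normal outline and travel directionally.
3. Photograph about 100 swimmers per treatment and control, chosen without regard to size, against a stage micrometer.
4. Fit ellipses and compute V = (4/3)πb²c from the major semiaxis b and minor semiaxis c. Do not judge by eye, since a third of the volume still gives about 70% of the length.
5. Plot the volumes, and report swimmers per 100 loaded beside each treatment's median volume relative to untreated larvae.

Where volumes drop sharply, label the percentage swimmer yield and do not pick a winner from it alone. Splitting has been described in very few corals, so let your own controls show whether it affects yours.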